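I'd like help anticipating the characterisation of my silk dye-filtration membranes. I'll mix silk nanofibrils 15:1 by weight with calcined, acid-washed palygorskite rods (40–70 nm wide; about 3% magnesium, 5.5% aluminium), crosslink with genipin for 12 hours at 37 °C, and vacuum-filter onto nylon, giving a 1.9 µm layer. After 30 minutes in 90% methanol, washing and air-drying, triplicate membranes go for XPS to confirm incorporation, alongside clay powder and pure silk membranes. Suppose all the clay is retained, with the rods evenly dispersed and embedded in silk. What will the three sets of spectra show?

Let's first work out how much clay signal we could have. At 15:1, clay makes up 6.25% of the layer, giving about 0.19% magnesium and 0.34% aluminium by weight. In a matrix of carbon, nitrogen and oxygen, that is roughly 0.1 and 0.2 atomic percent. Routine XPS detects around 0.1 to 1 atomic percent, so we are already marginal. Silicon is more promising, at roughly 0.8 atomic percent, if the surface matches the bulk.

Now we add depth. XPS draws nearly all its signal from the outer 5 to 10 nm, which is less than one rod's width and at most about half a percent of our 1.9 µm layer. With the rods embedded, the outermost material is silk. Taking a rough attenuation length of 3 nm, a 5 nm covering cuts the clay signal about fivefold, and 10 nm cuts it about thirtyfold. Even a twofold loss would put the metals at or below the limit. Occasional thinly covered rods might give a trace of silicon, but that would be hard to distinguish from common silicone contamination.

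So we expect the powder to show strong oxygen and silicon, clear magnesium and aluminium, and some adventitious carbon. Pure silk will show carbon, nitrogen and oxygen. The composite will look almost the same as pure silk, with no convincing magnesium or aluminium and at most weak silicon, even though all the clay is there. To confirm incorporation, we should digest the membranes and measure magnesium and aluminium by ICP against silk-on-nylon blanks, then use cross-sectional electron microscopy with EDS to locate the rods.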